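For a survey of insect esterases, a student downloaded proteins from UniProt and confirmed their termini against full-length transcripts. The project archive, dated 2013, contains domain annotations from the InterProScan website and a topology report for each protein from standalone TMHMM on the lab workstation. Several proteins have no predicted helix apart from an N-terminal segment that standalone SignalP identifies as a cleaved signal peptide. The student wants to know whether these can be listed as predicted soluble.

A standalone TMHMM report arises by scoring the supplied residues against a model of membrane topology, whether or not any database holds that sequence. Its negative is therefore a calculated result.

The helices that went missing around 2013 were omitted by online InterProScan for exact UniProt matches, reportedly because of licensing. Here the website supplied only domains, and the topology predictor ran directly, so that cause is absent.

The sequences are complete, and their only helices are explained by signal peptides. List them as predicted soluble, with no rerun needed.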